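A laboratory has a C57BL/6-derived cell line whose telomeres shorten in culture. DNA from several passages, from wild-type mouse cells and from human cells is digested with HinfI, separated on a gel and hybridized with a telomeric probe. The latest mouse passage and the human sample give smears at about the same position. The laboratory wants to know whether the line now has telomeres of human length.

A hasty report of equal lengths would miss that the mouse repeat tracts are probably much shorter.

**Why can matching smears hide different telomeres?**

Each fragment includes the DNA between the last restriction site and the repeats. This adds roughly 10 kb or more in these mice, but only a few kilobases in humans. Short mouse telomeres can therefore look two to three times their real length.

**How can the gel reveal the extra length?**

Quantify the mouse digests fluorometrically and load equal amounts. From background-subtracted intensities ODᵢ at lengths Lᵢ, calculate total signal I = ΣODᵢ and mean length M = I/Σ(ODᵢ/Lᵢ). Fit M = S + kI across the mouse lanes of one gel, checking linearity. Zero signal means zero repeats, so S estimates the subtelomeric length.

**What should the laboratory compare?**

It should compare M − S, with its uncertainty, against human lengths corrected by their own offset, and also list the raw means. A footnote alone leaves the comparison wrong. If M approaches S, nanopore sequencing is the better measurement.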